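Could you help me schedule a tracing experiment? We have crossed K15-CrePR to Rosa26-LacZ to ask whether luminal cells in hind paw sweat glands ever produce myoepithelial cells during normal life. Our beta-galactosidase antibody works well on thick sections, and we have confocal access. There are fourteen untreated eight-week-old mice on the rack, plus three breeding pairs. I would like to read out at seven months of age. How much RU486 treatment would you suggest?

Most people would give those eight-week-old mice a short pulse, reasoning that mature glands are past the multipotent progenitor stage. Unfortunately, K15 seems to become less selective with maturity. Even a two-day adult course marks myoepithelial cells, which survive for months and would look like luminal descendants. The problem could be large, as approaching half of the promoter-active cells in mature glands may be basal, although the share among Cre-labeled cells may differ.

Use your breeders instead. Induction during gland morphogenesis can confine the label to luminal cells, and a longer chase will get you to seven months.

1. Establish a suitable pup dose, then treat daily from postnatal day 5 through day 9. Give other litters vehicle and house them apart. Avoid drifting later, since it is unclear when selectivity fades between days 9 and 21.
2. Harvest some pups on day 22. Co-stain beta-galactosidase with K18 for luminal cells and p63 for myoepithelial cells.
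3. Count through confocal stacks and work out, per mouse, labeled myoepithelial cells divided by all labeled coil cells. Go ahead if that is close to zero and luminal labeling clearly beats vehicle. If not, reduce the dose within the same window or validate a different luminal driver.
4. Leave the treated littermates without further drug until about day 210. Collect vehicle mice at that age too, because spontaneous recombination could accumulate in either layer.
5. Compare the two ages, keeping coil, duct and epidermis counts apart. Entertain bipotency only if there is more myoepithelial label than starting contamination and leak can account for.

Experience with this timing is mixed across labs, and dose or reporter may contribute to the apparent age effect, so test it in your colony. Induce a few of your adults as a pilot, expecting label in both layers. Bear in mind that LacZ can miss recombination that tdTomato would show.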